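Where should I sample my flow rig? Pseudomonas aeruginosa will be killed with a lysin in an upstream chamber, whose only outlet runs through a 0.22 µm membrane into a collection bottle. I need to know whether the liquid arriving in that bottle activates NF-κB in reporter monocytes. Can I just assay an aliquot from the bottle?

Yes. Filtration misleads when you use a filtrate to judge the material before the membrane. For instance, supernatant from P. aeruginosa killed by GRC-ML07 loses its NF-κB activity on 0.22 µm filtration, so it has to be tested unfiltered and plated for sterility. Your question concerns only liquid that has already crossed the membrane, and whatever stays upstream is no part of that. Even a baseline reading would be a valid answer about the outflow. Sample the bottle, with your usual buffer, lysin-only and viability controls.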